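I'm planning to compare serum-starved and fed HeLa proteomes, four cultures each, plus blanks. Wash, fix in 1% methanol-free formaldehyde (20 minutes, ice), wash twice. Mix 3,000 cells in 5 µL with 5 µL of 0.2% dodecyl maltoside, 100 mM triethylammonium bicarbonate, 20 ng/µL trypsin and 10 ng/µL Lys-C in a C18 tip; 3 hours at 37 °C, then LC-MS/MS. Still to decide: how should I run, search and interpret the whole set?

Let's start with what the instrument sees: peptides released by digestion. Could formaldehyde hide them by blocking lysines? Some, yes, but 1% for 20 minutes on ice is mild, and we wash out the excess. Our 3,000 cells hold roughly 0.6 µg of protein against 150 ng of protease, so digestion should be ample. To fake regulation, blockage would have to differ substantially between identically fixed groups. We expect at most a modest, shared rise in missed cleavages.

Now suppose starvation changed nothing. We could still see residual serum in fed samples, including bovine peptides matching human sequences. Washing limits this, and including bovine sequences in the search lets us recognize it.

So we can go ahead. We condition the tips, keep them wet during digestion, then acidify, load, wash and elute. We run data-independent acquisition in interleaved order, with blanks tracking background and carryover. We search human, bovine serum and contaminant sequences together, allowing two missed cleavages at 1% peptide and protein FDR, without fixed carbamidomethylation because nothing was alkylated. After confirming similar missed-cleavage rates, we exclude serum-ambiguous peptides, normalize and compare cultures with moderated tests. We expect thousands of proteins and read the differences as relative abundance changes, probably including fewer proliferation proteins after starvation.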